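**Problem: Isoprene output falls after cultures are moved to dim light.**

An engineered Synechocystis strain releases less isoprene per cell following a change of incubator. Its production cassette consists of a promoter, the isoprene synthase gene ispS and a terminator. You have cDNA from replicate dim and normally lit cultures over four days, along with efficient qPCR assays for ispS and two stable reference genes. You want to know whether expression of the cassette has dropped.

Assaying one gene is the standard check, and it can mislead when that gene represents a multigene operon whose members respond differently. This cassette contains only ispS, so there are no other members to miss. Use the assay you have.

For each sample, calculate ΔCq as ispS Cq minus mean reference Cq. Subtract dim-light ΔCq from control ΔCq to obtain each day's log2 fold change, with a confidence interval across cultures. An interval wholly below zero indicates reduced cassette expression. If the intervals exclude a meaningful drop, investigate enzyme levels and precursor supply.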